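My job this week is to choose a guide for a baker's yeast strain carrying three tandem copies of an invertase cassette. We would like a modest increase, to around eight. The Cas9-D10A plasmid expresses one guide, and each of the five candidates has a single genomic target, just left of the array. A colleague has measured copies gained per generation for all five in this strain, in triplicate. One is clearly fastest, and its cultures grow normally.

Is there any reason to avoid the fastest? There would be if I were nicking both flanks, where two strong nicks can be less than additive or fail, and I'd want a moderate or weak partner. Here, though, one guide cuts one site on the left, so there is no second nick to balance. Its strength was also measured at the position I'll use, and a single nick should suffice for this modest increase. I'll take the fastest guide, induce, follow copy number by qPCR and pick clones with around eight copies.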